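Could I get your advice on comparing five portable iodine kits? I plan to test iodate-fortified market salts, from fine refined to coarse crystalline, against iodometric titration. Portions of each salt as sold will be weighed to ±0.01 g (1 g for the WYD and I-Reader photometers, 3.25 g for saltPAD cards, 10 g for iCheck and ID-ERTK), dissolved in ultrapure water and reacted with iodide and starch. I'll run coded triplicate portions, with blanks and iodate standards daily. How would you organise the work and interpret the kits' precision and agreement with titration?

Let's follow an iodate ion from the bag. It was probably sprayed onto the salt, so it sits in a dried patch on one crystal while a neighbour carries almost none. During transport it may rub off and settle with the fines. It is chemically stable while it waits, but whether it reaches our assay depends on which crystals the spatula picks up.

In fine salt, a gram contains thousands of grains, and those differences largely average out. With 4 mm crystals, weighing roughly 0.1 g each, a gram contains about ten. If loading varies by an illustrative 50% between crystals, our 1 g portions vary by about 16%, our 3.25 g portions by 9% and our 10 g portions by 5%. That could easily exceed a photometer's own error. Weighing to 0.01 g cannot help, and dissolved standards will never reveal it.

Once in water, our ion mixes evenly and can wait comfortably in a capped bottle. When it meets acid and iodide, it becomes iodine, which can escape, while air slowly generates more from the iodide. These effects should be small if we react each portion just before use and keep to the kit's reading time.

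So, as planned, we would make the WYD and I-Reader look less precise on coarse salt simply because they receive smaller portions. We should instead mix each salt, completely dissolve about 100 g to make 500 mL, and give coded aliquots to every kit and the titration, adjusting to each method's specified salt concentration and using a stronger stock if required. Triplicates then measure analytical precision, and differences from titration give bias and limits of agreement. Separately, we can test dry portions at each kit's stated mass, grouped by grain size. The extra variance estimates the sampling penalty in field use, which we should report separately from instrument performance.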